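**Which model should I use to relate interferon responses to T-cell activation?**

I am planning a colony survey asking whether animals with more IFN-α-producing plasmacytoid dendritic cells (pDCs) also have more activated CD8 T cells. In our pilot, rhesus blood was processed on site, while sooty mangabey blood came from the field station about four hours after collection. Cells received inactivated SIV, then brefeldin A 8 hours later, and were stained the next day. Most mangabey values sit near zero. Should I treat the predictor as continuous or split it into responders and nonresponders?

Remeasure the predictor first, because your schedule could have produced those zeros. IFN-α transcription is well under way 2 hours after inactivated SIV is added, and it subsides sooner in mangabeys. Cytokine exported before an 8-hour block cannot be stained, so a cell that responded and stopped looks negative. The journey may depress mangabey responses further. Neither coding choice repairs this.

1. Isolate and stimulate mononuclear cells immediately, at the field station if necessary. Match handling times between species.
2. Preincubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated virus at 3 µg/mL. Run unstimulated and microvesicle negative controls, plus 10 µM CL097 as a positive control.
4. **Add brefeldin A at 10 µg/mL 2 hours after stimulation in both species.** This step matters most.
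5. Harvest at 18 hours. Record the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

Background should be under 2%, and CL097 should turn about half the pDCs positive. With virus, expect roughly two-thirds in macaques and two-fifths in mangabeys, with wide variation among mangabeys and lower values for some virus strains.

The evidence on how much block timing and processing delay each contribute is thin, so check locally. Split a draw between immediate and delayed processing, and compare blocks at 2, 4 and 8 hours on the fresh portion. Choose a time that catches the briefest response. Blocking before 2 hours is unvalidated.

Before labeling any animal a nonresponder, measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression in stimulated cells divided by that in unstimulated cells. Strong early mRNA with weak staining should send you back to the block time.

Then fit the new percentage as a continuous predictor, accounting for species. Report response size and duration separately, since overnight staining blends them.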